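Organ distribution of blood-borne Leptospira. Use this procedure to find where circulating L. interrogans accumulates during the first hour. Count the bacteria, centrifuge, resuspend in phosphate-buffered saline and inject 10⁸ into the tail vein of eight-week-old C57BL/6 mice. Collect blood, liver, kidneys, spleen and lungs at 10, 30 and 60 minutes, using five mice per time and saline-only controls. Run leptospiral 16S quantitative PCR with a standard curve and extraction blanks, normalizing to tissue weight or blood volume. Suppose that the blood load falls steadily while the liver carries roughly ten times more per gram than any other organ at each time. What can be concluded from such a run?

Your ranking compares different tissues against a standard curve, so I would first ask whether a genome is counted equally well in each. Extraction losses and PCR inhibition need not cancel, and blanks will not reveal them. Spleen, for example, contains much more host DNA per milligram and can overload an extraction. With sensible tissue inputs, though, I would expect differences of roughly twofold, whereas erasing your result requires a tenfold bias in the liver's favour at every time. That is unlikely, and a spike recovery in each tissue would refine the ratio.

The organs also contain different amounts of residual blood. However, liver is not ten times bloodier than spleen or lung, and a signal from trapped blood would fall along with the blood load. It could inflate the weaker organs' early values, but it cannot plausibly explain the liver's lead.

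You might also wonder whether the injection route decides the winner. Tail vein blood passes through the heart and lungs before being distributed around the body, so the liver gets no privileged first pass, and clumps left from centrifugation would tend to lodge in the lungs. Skin or peritoneal inoculation could give different kinetics, but you are asking where organisms already in the circulation go, and intravenous delivery tests exactly that.

You can conclude that the liver is the main site of accumulation among the organs sampled during the first hour, consistent with its doing most of the clearance from blood. Its lead is greater still per whole organ: at roughly 1 g, against 0.1 g of spleen or 0.3 g of kidneys, it would hold some thirty to a hundred times more than any other. Multiplying by organ weight and comparing with the dose will estimate the fraction captured. Because qPCR measures DNA, the run does not show whether the organisms are alive, which liver cells hold them, or where they settle later.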